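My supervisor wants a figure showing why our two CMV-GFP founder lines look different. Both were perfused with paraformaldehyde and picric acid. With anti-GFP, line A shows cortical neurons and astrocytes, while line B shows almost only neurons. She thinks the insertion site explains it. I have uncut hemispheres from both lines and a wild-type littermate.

First I need to know whether I can see B's astrocytes properly. Fixation might hide modest astrocytic GFP while neurons still shine. I'll cut adjacent pairs from all three brains and give one of each 15 minutes at 80°C in 0.1 M Tris, pH 8.0, with 50 mM glycine, ahead of blocking. Staining and imaging must match. If heating increases the GFP-positive share of S100β cells and wild type remains dark, "neuronal only" was misleading. Heating has only limited support, so my pairs will determine whether I keep it.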